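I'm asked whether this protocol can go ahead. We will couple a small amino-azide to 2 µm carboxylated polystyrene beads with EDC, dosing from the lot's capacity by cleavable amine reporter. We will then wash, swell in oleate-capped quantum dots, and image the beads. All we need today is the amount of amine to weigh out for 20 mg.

A capacity figure is being borrowed for a composite particle, so could it count things that won't react? Broad measurements inflate their target, as calipers do when they include muscle around a small tumor in a mouse's cheek.

For beads already carrying these dots, I would worry. The dots collect at the surface, probably blocking carboxyls, and coupling can fall to a third while titration rises. I would need to bind and release a reporter on the loaded beads themselves.

But dots must be present to interfere, and ours go in after coupling. The figure also comes from amine coupling on the very lot that will react. I'll multiply it by 20 mg, apply our usual excess and approve the protocol.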